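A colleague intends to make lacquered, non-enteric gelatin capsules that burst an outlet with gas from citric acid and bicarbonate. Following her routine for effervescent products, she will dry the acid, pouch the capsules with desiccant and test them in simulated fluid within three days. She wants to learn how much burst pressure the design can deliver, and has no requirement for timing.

Taken at face value, her result would understate the design's pressure by more than half. Dried acid makes such capsules pressurize slowly and burst weakly, probably because the outlet soaks for longer, although sustained strain might explain it instead. The desiccant would also leave the gelatin brittle.

Controlling the air is enough to preserve pressure over her three days, at the price of later bursts. She should skip both acid drying and desiccant, build and foil-seal the capsules at 15–19% relative humidity, and store them at room temperature.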